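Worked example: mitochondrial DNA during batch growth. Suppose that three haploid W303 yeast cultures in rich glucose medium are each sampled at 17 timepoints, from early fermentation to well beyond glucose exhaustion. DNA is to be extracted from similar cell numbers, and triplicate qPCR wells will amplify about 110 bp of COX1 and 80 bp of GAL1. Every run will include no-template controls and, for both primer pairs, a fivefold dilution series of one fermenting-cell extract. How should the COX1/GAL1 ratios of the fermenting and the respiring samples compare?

The obvious expectation is that the respiring samples will have the higher ratio. COX1 reports mitochondrial DNA and GAL1 reports nuclear DNA, so their ratio follows mitochondrial genomes per nuclear genome. As glucose runs out, repression of mitochondrial biogenesis lifts and the cells begin respiring ethanol, typically with an increase in mitochondrial DNA.

Could relying on one short target per genome distort that comparison? A constant difference in how well the two targets are detected multiplies every ratio by the same factor, which cancels when we divide the respiring ratio by the fermenting one. Unequal amplification efficiencies could distort the fold change if we assumed perfect doubling, but the dilution series measures each primer pair's efficiency in every run. Even uncorrected, 90% efficiency would make a true threefold change read as only about 3.3-fold. Similar cell inputs keep the samples in a similar working range, and short amplicons tolerate DNA shearing well. One locus could misrepresent its genome if it were selectively lost or amplified, but there is no reason to expect that across three ordinary batch cultures.

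The straightforward reading therefore holds. The COX1/GAL1 ratio should be lowest during fermentation, rise around the diauxic shift, and remain higher in the respiring samples, by something like two- to threefold as a rough estimate. The measured rise can be read as an increase in mitochondrial DNA per nuclear genome.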